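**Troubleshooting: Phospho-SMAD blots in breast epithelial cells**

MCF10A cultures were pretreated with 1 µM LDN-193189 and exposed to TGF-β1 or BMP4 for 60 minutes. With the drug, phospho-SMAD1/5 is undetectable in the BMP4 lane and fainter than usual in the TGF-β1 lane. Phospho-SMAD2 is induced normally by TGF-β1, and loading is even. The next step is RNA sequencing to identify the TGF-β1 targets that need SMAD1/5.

**Diagnosis:** The faint band means the block is incomplete, so sequencing now could miss real targets. The BMP4 lane shows that the drug works. TGF-β-induced phosphorylation normally resists it in part, and switching to dorsomorphin also leaves a signal. ACVR1 is not thereby ruled out: it may still hold SMAD1/5 within reach of TGFBR1 while inhibited, though this has not been proved.

**Remedy:** Supplement the 1 µM LDN-193189 with 0.125–0.25 µM SB-431542. Reserve 10 µM for a control, since it also eliminates SMAD2 phosphorylation.

Confirm that 60 minutes is near the peak, then repeat the blot with unstimulated, TGF-β1-only, single-drug and combined-drug lanes. For each phosphoprotein, subtract the normalized unstimulated intensity from both the inhibited and TGF-β1-only values, and divide the first difference by the second. Adjust SB-431542 in your own cells to the minimum that brings this ratio to about zero for SMAD1/5 while keeping it close to one for SMAD2.

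**Before sequencing:** Check by qPCR that ID1 and ID3 are barely induced and that JUNB still responds. Weakened JUNB induction calls for less SB-431542.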